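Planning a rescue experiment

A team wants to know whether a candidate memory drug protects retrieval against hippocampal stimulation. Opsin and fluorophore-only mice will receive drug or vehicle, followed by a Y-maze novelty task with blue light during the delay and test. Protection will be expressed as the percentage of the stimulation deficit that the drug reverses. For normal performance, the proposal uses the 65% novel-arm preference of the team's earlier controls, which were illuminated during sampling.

A rescue requires a deficit, and a deficit requires controls that prefer the novel arm under the same illumination. Light spanning the delay and test can remove that preference without any opsin, even when light during sampling does not. Measured against the old 65%, chance performance would look like a stimulation deficit, and a useful drug could look ineffective.

The calculation needs concurrent values:

Rescue (%) = 100 × (T − V)/(C − V).

Here T and V are the means of drug-treated and vehicle-treated opsin mice, and C is the mean of identically illuminated, vehicle-treated controls. When C and V both approach 50%, the denominator approaches zero and the ratio is meaningless.

Plan for C at 50–55%. Because support for this loss is limited, check it before dosing any animals. Compare tethered, opsin-free mice with covered implants under no light, sample light and the intended schedule. Proceed only if the intended schedule leaves preference clearly above chance, and size the groups from that margin. Otherwise, consider novel-object recognition, accepting that it measures a somewhat different kind of memory.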